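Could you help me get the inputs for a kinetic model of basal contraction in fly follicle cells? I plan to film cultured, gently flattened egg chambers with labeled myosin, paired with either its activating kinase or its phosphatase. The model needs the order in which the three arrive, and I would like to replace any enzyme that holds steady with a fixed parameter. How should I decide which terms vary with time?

The standard approach is to average each channel over the cell's basal outline, but that would lead you to fix a parameter that should oscillate. Myosin and Rho kinase pulse in those averages. The phosphatase looks almost steady, probably because its rise at the myosin patch is balanced by a decline over the remaining surface. At the patch itself, it cycles with myosin's period, roughly a minute late.

Build your inputs from a small medial box placed where myosin gathers, held in position relative to the cell. Extract both channels there and plot them beside the full-outline averages. Repeat with a few box sizes, and run an inert fluorophore through the same analysis to catch contraction and focus artifacts.

After correcting bleaching and dividing each trace by its mean, find the shift τ that maximizes corr[myosin(t), enzyme(t + τ)]. A negative shift puts the enzyme ahead of myosin, and a positive one puts it behind. Order the enzymes against that shared reference, and give the phosphatase a time-varying term with the delay measured in the box.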